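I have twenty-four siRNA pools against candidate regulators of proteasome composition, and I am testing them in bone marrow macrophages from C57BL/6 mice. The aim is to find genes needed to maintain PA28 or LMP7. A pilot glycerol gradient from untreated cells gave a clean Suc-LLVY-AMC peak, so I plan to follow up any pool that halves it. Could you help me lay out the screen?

Make PA28 and LMP7 blots your primary readout for all twenty-four pools. A twofold activity cutoff could discard both kinds of hit. Macrophages can lose PA28α/β with little change in their gradient peak, and those without LMP7 build active cores with β5 instead.

First, take replicate wild-type, PA28-knockout and LMP7-knockout cultures through the whole workflow. The PA28 evidence is thin, and laboratories disagree about whether removing LMP7 decreases, preserves or increases cleavage. Nobody knows why, so check the size and direction in your hands. Base your hit thresholds on the gaps between these controls relative to their scatter, bearing in mind that siRNA may produce smaller or different effects.

Prepare extracts by freezing and thawing in low-salt buffer containing 10% glycerol, 2 mM ATP and about 1 mM MgCl2. Reserve some of every extract for PA28β and LMP7 blots with a loading control. PA28β is a useful marker, though it can overlook failed docking or loss of PA28α alone.

Next, centrifuge equal protein amounts through 20–40% glycerol, supplemented with ATP and magnesium, at 280,000 g for 20 hours. Give each fraction about 100 μM substrate for 30 minutes at 37°C. Define the peak using the nontargeting control, looking near 31–33% glycerol, and calculate:

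Relative activity = summed sample peak ÷ summed control peak.

Call a PA28 hit when its band weakens, even if this ratio stays close to one. Call an LMP7 hit from its band, whatever the ratio. When PA28 and activity both drop clearly, suspect that the pool has disturbed something else as well.

Finally, blot your shortlist for core α subunits, because low activity may reflect fewer cores or inhibition. Native gels probed for α4, Rpt6 and PA28β will help show whether the complexes still assemble.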